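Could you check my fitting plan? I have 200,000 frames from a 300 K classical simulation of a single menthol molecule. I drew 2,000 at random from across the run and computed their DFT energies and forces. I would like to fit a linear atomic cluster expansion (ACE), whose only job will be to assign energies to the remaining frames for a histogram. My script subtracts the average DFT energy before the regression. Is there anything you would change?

Your script is fine for this job.

Subtracting the average causes trouble when a body-ordered model has to predict beyond its data, such as over an unsampled torsional barrier, along a stretched bond or in hotter dynamics. The interaction terms vanish when atoms separate, so a mean reference makes free atoms as stable as the molecule, and the surface can fall where it should rise. For those uses, you would fix the one-body terms to isolated-atom energies.

Your training frames, however, are a random sample of the very collection you want to evaluate. The model will never generate a geometry of its own. This is interpolation, where mean-centering is reasonable and often slightly more accurate. Go ahead as follows.

1. Set aside 200 labeled frames for validation and 200 for a final test.
2. Compute the mean energy of the other 1,600 and subtract that same number from every energy. Leave the forces unchanged.
3. Build the many-body basis with an inner cutoff, and include a low-degree pair basis for short-range repulsion.
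4. Fit energies and forces together by minimizing ‖Ψc − t‖² + λ‖Γc‖². Here Ψ is the weighted design matrix, c contains the coefficients and t contains the weighted targets. The diagonal matrix Γ penalizes roughness, with entries Σ(n^p + l^p) over each basis function's radial and angular indices.
5. Pick λ and p by validation error, which is a fair guide because those frames represent your application.
6. Confirm that the test energy error is small compared with the histogram features you want to resolve, and inspect the worst cases for rare conformers.
7. Predict the remaining frames and add the mean back.

You do not need any free-atom calculations to make this histogram.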